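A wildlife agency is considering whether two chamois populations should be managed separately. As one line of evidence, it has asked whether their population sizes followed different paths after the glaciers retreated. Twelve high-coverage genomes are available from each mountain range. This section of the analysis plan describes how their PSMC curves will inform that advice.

Before comparing ranges, we will fit every genome with `4+25*2+4+6`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`, keeping other options identical. Dividing the first interval can erase a false recent peak in one chamois yet introduce one in another, so any blanket setting could invent distinct histories. For each animal, we will retain the pattern in which single intervals stand least above their higher neighbor, preferring the undivided version when none spikes. A difference will enter our advice only if it covers several intervals and also appears when both populations use the same pattern.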